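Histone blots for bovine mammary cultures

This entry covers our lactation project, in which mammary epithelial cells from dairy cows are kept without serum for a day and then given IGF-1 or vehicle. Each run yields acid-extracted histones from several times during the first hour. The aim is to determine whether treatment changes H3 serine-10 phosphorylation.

1. Probe parallel blots for H3K9me2S10ph and conventional H3S10ph. Many conventional antibodies cannot bind beside dimethylated lysine 9, which can hide the entire EGF response in human fibroblasts.
2. Verify specificity on unmodified, K9me2, S10ph and K9me2S10ph peptide spots (0.5 and 1 µg). The dual-mark reagent must detect only K9me2S10ph, or other forms will confound it.
3. Normalize to total H3, then to mean vehicle, separately for each antibody because their intensities are not comparable.
4. Inspect both marks before reporting no effect. Results vary between laboratories, so establish which responds in bovine cells.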